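A microbiologist viewing a culture well would naturally take each dark clump for biofilm. Yet when viruses burst some of the bacteria, even strains unable to make biofilm matrix can aggregate, possibly pushed together by released polymers. Software counts these aggregates and hides the defect, so a matrix stain or reporter is needed for confirmation.

Someone mapping radioactive particles with a gas detector likewise expects each hotspot to be a particle. However, dust and air pockets in the resin section also produce spots, probably by accumulating and releasing charge. Their signals drift over the hours, while those of long-lived sources hold steady.

In each field, different objects leave similar marks, and the count runs high until some property besides appearance is tested.

**Worked case**

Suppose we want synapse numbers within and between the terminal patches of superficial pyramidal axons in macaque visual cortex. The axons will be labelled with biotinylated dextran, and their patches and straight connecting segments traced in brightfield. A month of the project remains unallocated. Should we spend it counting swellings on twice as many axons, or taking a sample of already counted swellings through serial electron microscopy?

Like the clump and the hotspot, a swelling is recognised by form, so other things can be mistaken for it. The intended object is a synaptic bouton, and its likely mimic is a bulge around mitochondria. Tracing more axons would make the estimate more precise without revealing whether it is inflated. Fixed tissue offers no time course to inspect, so the test must be of contents.

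In cat V1, almost all cluster swellings form synapses, but nearly half of those on linking segments contain mitochondria without vesicles. Counts there are multiplied by about 1 and 0.55 respectively. A different species and label may need different factors, so choose the electron microscopy. Sample both compartments in several axons, across all counted sizes, and follow each swelling completely, seeking vesicles and a postsynaptic density. Retain nonsynaptic swellings in the denominator, note any boutons making several synapses, and convert each compartment with its own factor.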